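# Cas9-delivering phage kills S. aureus on skin when swabbed on in hydrogel, but not when sprayed on in liquid

When you move a Cas9-delivering phage from broth to intact skin, it is natural to apply it in buffer at a high multiplicity of infection (MOI) and expect killing to follow adsorption. Yet phage sprayed on in plain liquid gives no detectable reduction in viable Staphylococcus aureus at 24 hours, even at an MOI of 500. The same dose mixed into hydrogel and swabbed on does reduce viable counts.

Small volumes of liquid dry quickly on skin, within roughly 15 minutes, though the evidence for this is anecdotal. Drying is the likely reason for the failure. The bacteria must make Cas9 and its guide RNA before the payload can kill them, and low water activity probably suppresses that expression. Swabbed gel could also help by improving coverage, prolonging contact or protecting the phage, so whether a longer wet adsorption period alone is enough isn't established.

Mix the phage into hydrogel and swab it on, which works whichever explanation is right. Use an MOI of 500, or 1 × 10^7 particles for a site carrying 2 × 10^4 CFU. Judge killing at 24 hours against non-targeting phage in the same gel. Also check how long the site stays moist, and compare that with the time your phage needs to kill in broth. If the site dries sooner, the first thing to try is more gel or a non-absorbent cover, although the benefit of either isn't established.

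The gel's advantage holds for the temperate phage ϕSaBov-Cas9-nuc in Dynarex hydrogel against a bovine S. aureus isolate on depilated, alcohol-treated mouse skin, when treatment comes within hours of colonization. Whether it extends to human skin, long-standing colonization, or other gels, bacteria and phages isn't established, so don't assume that plain liquid is adequate there.

Plain liquid is still right for injection into an intradermal infection in mice, where an MOI of 500 leaves several hundredfold fewer viable bacteria at 24 hours than non-targeting phage does.

If switching to gel would be costly, first compare buffer left to dry, buffer kept moist and hydrogel on colonized skin or explants. Spread equal doses and volumes in the same way, with a non-targeting control for each. If drying buffer works, skip the gel. If only the two moist treatments work, use either, and if only gel works, use gel. If none works, check phage activity and delivery. When gel is easy to add, simply use it from the start, before you raise the dose or redesign the construct.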